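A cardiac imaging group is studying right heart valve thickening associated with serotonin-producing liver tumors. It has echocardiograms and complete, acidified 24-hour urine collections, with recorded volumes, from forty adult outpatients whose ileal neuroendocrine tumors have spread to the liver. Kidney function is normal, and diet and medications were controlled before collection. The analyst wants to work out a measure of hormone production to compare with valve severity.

Start with a tumor that releases S moles of serotonin daily. Let B be the body's background production and f the fraction excreted as 5-HIAA after oxidation by monoamine oxidase and aldehyde dehydrogenase. At steady state:

Daily urinary 5-HIAA ≈ f × (B + S).

The metabolite therefore follows secretion as long as f stays reasonably stable.

In mice with such tumors, 5-HIAA can stay near control values despite valve remodeling, possibly because glucuronidation diverts the excess. There, ln(serotonin/creatinine) in 24-hour urine can be the better readout, although findings vary between laboratories and should be checked by piloting both analytes.

These collections, however, come from patients. In humans, oxidation dominates serotonin disposal, so f is large and a rise in S appears as a rise in 5-HIAA. The standard clinical marker is the right choice.

Measure its concentration and calculate:

5-HIAA (mg/day) = concentration (mg/L) × urine volume (L/day).

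Read each result against the testing laboratory's reference interval, then relate daily excretion to echocardiographic severity as usual.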